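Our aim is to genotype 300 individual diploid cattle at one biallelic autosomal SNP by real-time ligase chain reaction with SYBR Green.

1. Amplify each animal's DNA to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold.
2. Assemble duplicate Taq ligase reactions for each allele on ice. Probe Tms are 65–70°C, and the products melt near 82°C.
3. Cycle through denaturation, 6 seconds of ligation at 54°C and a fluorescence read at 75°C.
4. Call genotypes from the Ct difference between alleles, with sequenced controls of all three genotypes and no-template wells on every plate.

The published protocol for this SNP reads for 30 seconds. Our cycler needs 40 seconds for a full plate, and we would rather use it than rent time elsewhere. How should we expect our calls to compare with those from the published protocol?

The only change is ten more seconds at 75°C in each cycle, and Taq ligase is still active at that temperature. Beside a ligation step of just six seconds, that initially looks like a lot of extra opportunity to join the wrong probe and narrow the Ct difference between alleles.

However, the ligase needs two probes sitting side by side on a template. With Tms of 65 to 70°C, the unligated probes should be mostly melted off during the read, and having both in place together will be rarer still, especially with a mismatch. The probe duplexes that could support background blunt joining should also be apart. Even so, rare events count in an exponential reaction, because a probe pair joined during a fleeting encounter becomes a template in every later cycle. Ten more seconds could well make the reaction for an absent allele cross threshold sooner.

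The useful question is how much room your calls leave for that. An assay looking for one variant copy among a thousand would have very little, since background sets its detection limit. In a diploid animal, the smallest real share of an allele is one half. With abundant amplicon going into each reaction, an allele that is present should appear many cycles ahead of false product. Losing a little of that lead would not make a homozygote resemble a heterozygote, whose two reactions rise nearly together. Your sequenced controls also undergo the same longer hold, so the clusters you call against already include any shift.

Your calls should therefore match those from the published protocol, even if background Cts come earlier. Use your own cycler and run the outline as written.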